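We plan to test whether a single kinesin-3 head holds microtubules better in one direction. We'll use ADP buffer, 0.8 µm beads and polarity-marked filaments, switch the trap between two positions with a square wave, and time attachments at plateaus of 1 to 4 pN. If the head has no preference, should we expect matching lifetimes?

Best answer: Your measurement starts just after a very abrupt change in load. Comparing at equal final force assumes that a bond keeps no trace of how it got there. If the arrival changes how it breaks, every lifetime includes that change.

Your square wave can deliver thousands of piconewtons per second. Dynein's isolated stalk and binding domain, treated this way, releases faster forward, although slow ramps show no preference. The loading spike may be responsible. For kinesin this is only a suspicion, but you could get unequal lifetimes, in either direction, and wrongly credit the head.

Measure with slow ramps before calling any asymmetry a property of the protein. Keep the trap still and sweep the stage at about 5–6 pN/s, for instance 225 nm/s at 0.025 pN/nm. Accept only attachments that start at zero force, and compare the two rupture-force distributions with a Kolmogorov–Smirnov test.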